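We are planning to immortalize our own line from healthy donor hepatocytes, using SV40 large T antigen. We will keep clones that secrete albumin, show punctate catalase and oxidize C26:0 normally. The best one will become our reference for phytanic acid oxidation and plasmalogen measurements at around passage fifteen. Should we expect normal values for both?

You would be selecting on one set of functions and certifying another. When those functions need different components, a clone missing one component can pass every selection step.

Neither of your peroxisome tests establishes that proteins with the PTS2 targeting signal are imported, and both intended measurements require this. The existing IHH hepatocyte line shows the gap. Its catalase import and β-oxidation look normal, but it lacks the PTS2 receptor PEX7, so α-oxidation and plasmalogens are markedly deficient. That is no evidence that large T antigen causes the loss, and your independent line may well be normal. Your criteria just cannot tell you, and a deficient reference would make deficient samples look healthy.

Add thiolase staining when you select clones. It should be punctate, like catalase, and diffuse thiolase alone points to a PTS2 defect. Check by immunoblot that thiolase and alkyl-DHAP synthase are processed to their smaller, mature forms.

At your working passage, compare phytanic acid oxidation with HepG2 or control skin fibroblasts, in pmol per hour per mg protein. For plasmalogens, an unmeasured HepG2 stock is an unsafe benchmark because levels can be very low. Run control fibroblasts in the same assay, and accept the clone if its dimethylacetal to methyl ester ratios are comparable.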